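Near-infrared probes are meant to track oxygen in working muscle. When shallow and deep light paths agree, overlying fat seems irrelevant. Yet both paths cross that fat, and both probably understate the fall in oxygen during exercise.

Similarly, RNA interference and somatic CRISPR can both sicken flies when inherited loss of the targeted gene is harmless. So many insults cause sickness that separate artifacts may simply look alike. In each case, the second test can go wrong in the same direction as the first.

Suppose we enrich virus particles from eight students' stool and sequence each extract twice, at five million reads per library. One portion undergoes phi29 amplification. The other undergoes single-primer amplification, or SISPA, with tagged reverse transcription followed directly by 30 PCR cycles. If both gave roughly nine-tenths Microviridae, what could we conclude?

Again our two witnesses may share a weakness, so their agreement could be empty. Random priming lies in both routes, as fat does, and a large read share, like a sick fly, has several possible causes. Phi29 favours small single-stranded circles, and reverse transcription may also favour DNA that is already open. Both could exaggerate Microviridae.

This form of SISPA recovers these viruses without second-strand synthesis, and they can dominate as heavily as with phi29. Conclude that they are present, with their true share unresolved. Experience differs among laboratories, so check by running quantitative PCR on unamplified extract for the leading Microviridae and several double-stranded phages, then comparing their ratios with sequencing coverage.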